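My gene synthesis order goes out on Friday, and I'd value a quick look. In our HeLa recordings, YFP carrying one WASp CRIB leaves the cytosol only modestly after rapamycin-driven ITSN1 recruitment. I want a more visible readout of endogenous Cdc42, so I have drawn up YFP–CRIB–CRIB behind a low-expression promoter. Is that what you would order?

A relocation signal depends on where the sensor sits beforehand, and neighboring WASp CRIBs can already be membrane-bound at rest, even with your promoter. Order CRIB–YFP–CRIB and dimericTomato–CRIB instead. Each partly protects the baseline and improves on one domain, with the dimer roughly doubling the response. The tandem's behavior is documented only qualitatively in one construct, so judge your candidates against free fluorescent protein in untreated cells. Reject those with conspicuous rims, stimulate the rest at low expression, and keep whichever maximizes 100 × (1 − after/before) for background-corrected cytosolic intensity.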